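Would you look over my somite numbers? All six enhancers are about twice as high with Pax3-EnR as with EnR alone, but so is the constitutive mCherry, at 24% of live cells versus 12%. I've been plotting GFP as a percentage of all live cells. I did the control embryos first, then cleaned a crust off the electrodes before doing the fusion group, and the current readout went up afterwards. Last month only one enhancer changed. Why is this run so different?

The fusion group almost certainly electroporated better because you cleaned the electrodes. The crust was limiting the current, and removing it doubled the fraction of cells receiving DNA, from 12% to 24%. With all live cells as the denominator, every enhancer then doubles too. Last month, delivery was presumably similar between groups.

Here is what I'd do:

1. Reanalyze this run by gating live singlets, then mCherry-positive cells, and plotting the percentage of those that are GFP-positive. I expect most of the twofold differences to disappear.

2. Treat last month's files the same way, and see whether the same enhancer stands out in both. If all six rose equally this time, its specific response may not have repeated, so look at that one closely.

3. Compare mCherry brightness between groups. Better delivery can also put more copies into each cell, which the new denominator won't correct. If the fusion group is brighter, compare GFP within a matched window of mCherry intensity.

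4. Repeat before using this in a figure, because treatment and electrode condition changed together and no reanalysis fully separates them. Start with clean electrodes, wipe them gently every few embryos, and alternate control and fusion embryos in small batches. Keep electrode spacing, buffer volume and embryo stage constant, and record the current so you notice drift.

Clean electrodes deliver more current at the same voltage, so check survival and somite morphology, and lower the voltage a little if either suffers. It also helps to set an acceptance rule beforehand, such as mCherry fractions within about 1.5-fold between groups, and to plot that fraction beside each result.

If mCherry still doubles with the fusion when the groups are interleaved, check the DNA mixes first, then consider an effect of Pax3-EnR on survival or proliferation. An earlier harvest would help to test that, but the electrodes are by far the better explanation for this run.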